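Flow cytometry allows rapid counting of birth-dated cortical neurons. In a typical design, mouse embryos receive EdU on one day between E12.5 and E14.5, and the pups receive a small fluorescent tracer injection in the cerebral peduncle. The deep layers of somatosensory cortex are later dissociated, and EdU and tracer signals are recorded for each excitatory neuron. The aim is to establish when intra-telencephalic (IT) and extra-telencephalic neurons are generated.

Conventional gating assigns tracer-negative cells to IT, but that gate also collects the non-callosal E12.5 cohort, because small peduncle injections mainly mark E13.5-born cells. The inferred birth order may thus be reversed, however many events are acquired.

Define IT with a positive gate. Fill the corpus callosum to saturation with fluorescent cholera toxin B at P5, before immature IT axons are pruned, and harvest the opposite cortex at P10. Verify filling in a reserved slice. For each birth date, report the tracer-positive share of EdU-positive excitatory neurons, leaving negative assignments provisional.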